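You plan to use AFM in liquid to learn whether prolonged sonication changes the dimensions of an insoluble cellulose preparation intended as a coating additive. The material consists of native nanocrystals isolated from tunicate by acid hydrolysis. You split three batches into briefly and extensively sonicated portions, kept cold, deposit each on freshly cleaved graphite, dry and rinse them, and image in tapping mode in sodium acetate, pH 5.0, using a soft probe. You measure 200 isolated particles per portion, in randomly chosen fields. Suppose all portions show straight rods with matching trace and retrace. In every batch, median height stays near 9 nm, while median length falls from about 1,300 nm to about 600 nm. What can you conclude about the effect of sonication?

Your median length falls by about 700 nm, while the height holds near 9 nm. Tip broadening adds perhaps 10 to 30 nm to a rod's apparent length, so even a badly worn probe falls far short of explaining the change. With 200 particles and a typically broad length distribution, each median should be uncertain by roughly 5%, against a drop of more than 50% repeated in three batches.

Graphite step edges can resemble straight rods, but they are usually much lower than 9 nm and would not shorten with sonication of the sample. Matching trace and retrace argue against the tip dragging particles. Crystalline cellulose is stiff enough that a soft probe should barely compress it, and cold treatment and pH 5 imaging leave little scope for chemical cleavage.

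Drying and rinsing could favour certain lengths, and choosing isolated particles tends to exclude long rods that cross others. Those biases may shift the absolute medians, but both portions received the same handling, and I would not expect them to create a consistent twofold difference. If sonication were mainly separating bundles, you would expect the heights to fall or the briefly treated rods to look stepped and ragged.

Breakage fits the mechanics. Flow around collapsing bubbles loads long, slender rods much more heavily than short ones, so rods over a micrometre long should snap first, with fracture slowing as they shorten. Halving the length takes only about one break per rod, and need not remove anything from its thickness.

You can conclude that prolonged sonication shortens these nanocrystals to a little under half their median length without detectably changing their height, most likely by breaking them across the long axis. The length-to-height ratio drops from about 145 to about 65. I am confident in that reading for the particles you deposited. Report it with the three batches as your replicates, and treat any effect on network formation in the coating as an expectation, since you have not measured it.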